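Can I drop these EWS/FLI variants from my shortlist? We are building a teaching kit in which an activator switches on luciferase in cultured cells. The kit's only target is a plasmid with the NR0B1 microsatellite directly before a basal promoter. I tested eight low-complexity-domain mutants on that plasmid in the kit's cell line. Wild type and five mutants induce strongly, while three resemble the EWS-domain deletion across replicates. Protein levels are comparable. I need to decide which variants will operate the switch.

**Best answer:** The usual approach is to rank mutants on the isolated repeat, and its flaw is that it can understate what they do elsewhere. A mutant may barely activate that construct yet match wild type on the native promoter and rescue some endogenous genes. That matters when the goal is to decide whether a mutant has lost microsatellite-driven transcription in general.

Your kit, however, has just one target, and it is the plasmid you tested. You need to know whether the repeat alone suffices in those cells, so your assay answers the question directly. A native-promoter result would not change your choice.

Go ahead as usual. Divide each firefly/Renilla ratio by the ratio with empty expression vector to get F, then calculate (F_mutant − 1)/(F_wild-type − 1). Use replicate variation in the deletion control to define the inactive range. Drop the three that fall within it, and choose among the other five by strength and reproducibility. Record the rejected variants as failing to activate the kit's reporter.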